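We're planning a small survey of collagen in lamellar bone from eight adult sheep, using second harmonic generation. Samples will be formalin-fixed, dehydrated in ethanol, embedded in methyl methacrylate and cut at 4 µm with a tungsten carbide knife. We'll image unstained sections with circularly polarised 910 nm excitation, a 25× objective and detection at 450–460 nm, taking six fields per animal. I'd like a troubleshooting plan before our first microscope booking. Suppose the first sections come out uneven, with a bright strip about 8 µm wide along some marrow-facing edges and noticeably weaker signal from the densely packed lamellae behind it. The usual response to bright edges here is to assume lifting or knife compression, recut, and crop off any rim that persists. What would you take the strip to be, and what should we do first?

We should first ask whether an edge artefact could be this large. Assuming a numerical aperture near 1, our lateral resolution is about half a micrometre, so edge blur cannot explain 8 µm. The focal depth is only around 2 µm, however, so a slight lift could put the rim in focus and leave the bone behind it dim. Compression is also large enough in principle. Because the signal scales roughly with the square of ordered collagen density, squeezing 11 µm into 8 could nearly double it.

Size doesn't exclude either, so we turn to location. Compression should follow the cutting direction, and lifting should favour poorly supported edges. Marrow boundaries could be vulnerable, but they also have a normal structure of just this width. Osteoid, the collagen matrix awaiting mineralisation, typically forms seams about 5 to 15 µm thick. Assuming deposition of 0.7 µm per day and a twelve-day delay before mineralisation, we get about 8 µm. It occurs only where bone is forming, which explains why only some edges would show it. Our protocol has no decalcification, so that boundary is preserved.

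Shouldn't the densely packed lamellae still be brighter? Our density argument leaves out fibril order, orientation and surroundings. Much of mature bone's density is mineral, which contributes essentially no second harmonic signal, and osteoid already contains abundant collagen. The two also respond differently to dehydration, resin infiltration and cutting, so weaker signal need not mean less collagen. Fibrils tilted out of the section remain dim even with circular polarisation, so a favourably oriented lamella is possible, but we would expect similar bands deeper in the bone.

We should provisionally read the strip as osteoid, with moderate confidence. Cropping it would risk systematically removing the newest collagen from the survey. Before any recutting, we take a short z-stack to see whether the contrast persists with each region at its best focus. We then stain that same section with von Kossa and a counterstain. If the strip matches an unmineralised seam, we keep it and measure it separately from mineralised bone.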